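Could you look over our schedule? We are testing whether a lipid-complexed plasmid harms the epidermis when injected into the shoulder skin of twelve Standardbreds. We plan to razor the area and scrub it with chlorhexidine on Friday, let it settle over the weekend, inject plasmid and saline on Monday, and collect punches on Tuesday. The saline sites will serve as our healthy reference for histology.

Each biopsy records everything done to that skin, including Friday's razor and scrub. In horses, these can leave microscopic ulcers and inflammation that outlast a weekend, so your healthy-looking reference may be damaged enough to hide plasmid injury. Clip gently instead, treat all sites alike, and shave just before punching. Evidence is limited and this fix is unproven, so pilot it first. Sample untouched skin and prepared, uninjected skin too. Blame the plasmid only for ulceration beyond the prepared controls, and if those are ulcerated, do not read a tie as safety.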